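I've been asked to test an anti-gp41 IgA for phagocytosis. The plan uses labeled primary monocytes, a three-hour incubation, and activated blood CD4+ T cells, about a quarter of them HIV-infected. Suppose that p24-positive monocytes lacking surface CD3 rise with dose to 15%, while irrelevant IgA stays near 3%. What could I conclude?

This asks one cell to enclose another, so their proportions matter. A target that is too bulky can suppress uptake whatever the antibody does. Infected CEM-NKr cells can fail in this way, probably because they are larger than monocytes. Findings vary between labs, so with that line I would need a direct check against primary targets.

But primary T cells are what I'll be using. They are smaller than monocytes and are known to support this assay, with 10–40% infected being enough. Three hours also allows time for uptake to appear.

I'll run it as written and subtract the irrelevant control. That would give 12 percentage points of specific uptake, with the lack of surface CD3 arguing against attached targets. I could conclude that this IgA promotes monocyte uptake of material from infected cells.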